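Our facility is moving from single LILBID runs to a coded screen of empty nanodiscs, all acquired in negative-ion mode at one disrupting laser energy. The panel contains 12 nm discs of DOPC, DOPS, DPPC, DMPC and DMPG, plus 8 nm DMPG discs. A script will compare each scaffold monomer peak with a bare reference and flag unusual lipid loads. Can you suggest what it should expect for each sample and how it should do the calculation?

Give DOPC, DOPS, DPPC and DMPC one shared starting expectation of about twenty lipids. Put large DMPG discs near half that, and small ones a few lower still. DOPG, if added later, joins the high group.

Do not program a bonus for negative charge or hydrogen bonding. Although such interactions strengthen on drying, they do not raise these counts, and your script would flag good anionic samples. Chains matter strongly for PG and very little for PC.

Have the script convert to mass, measure each peak's full width at half maximum, subtract the corresponding bare width, and divide by lipid mass. Keep centroid-based means in another column, since the expectations above describe spread. Ignore deviations of one or two lipids unless they reproduce.

Require a homogeneous size exclusion trace, and flag scaffold trimers and tetramers, because badly formed discs can also score low. Inspect resolved adducts for any flagged sample.

These starting values are only approximate and may shift on your spectrometer. Set the final limits from your own replicate batches.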